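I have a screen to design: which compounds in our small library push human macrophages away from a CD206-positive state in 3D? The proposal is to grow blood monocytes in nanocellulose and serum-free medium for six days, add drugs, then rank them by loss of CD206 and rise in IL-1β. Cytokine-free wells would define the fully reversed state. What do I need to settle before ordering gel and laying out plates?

A quick ranking could be scaled to a false baseline, because cytokine-free doesn't necessarily mean CD206-low. Phosphorylated nanocellulose alone makes most of these monocytes positive, much as M-CSF plus IL-4 does on plastic. Unmodified gel leaves them near untreated plastic, and carboxylated or sulfated gels look intermediate.

So I can use phosphorylated gel to make my starting population. I'll first split about three donors between that gel and plastic with and without cytokines, then compare live yield and CD206 within each donor on day six. I want enough cells, a clear gain over untreated plastic and expression near the cytokine control.

Each drug must then be compared with vehicle in the same gel. That also matters for IL-1β, which already runs two to three times higher than on untreated plastic. Persistence beyond day six is unknown, so I'll track vehicle wells throughout dosing.

These cells are only M2-like, and reversing conventional M2a polarization would require the cytokines. For this CD206 screen, I'll order phosphorylated gel and proceed if the lot passes.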